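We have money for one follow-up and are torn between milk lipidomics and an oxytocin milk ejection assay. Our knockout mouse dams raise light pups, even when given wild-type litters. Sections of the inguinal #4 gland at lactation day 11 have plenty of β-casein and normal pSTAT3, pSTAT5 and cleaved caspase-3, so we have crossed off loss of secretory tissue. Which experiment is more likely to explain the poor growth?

Hold the money until you have examined thoracic #3. It can involute in a dam whose #4 markers are normal, so tissue loss remains possible and could confound either assay. The evidence for this is limited, but checking is cheap.

Collect #3 and #4 from each knockout and control dam, repeat your stains, and compare genotypes separately at each position. If alveoli are depleted, with higher pSTAT3 and cleaved caspase-3 and lower pSTAT5, investigate that regression first. If both positions are normal, composition and ejection become better investments.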